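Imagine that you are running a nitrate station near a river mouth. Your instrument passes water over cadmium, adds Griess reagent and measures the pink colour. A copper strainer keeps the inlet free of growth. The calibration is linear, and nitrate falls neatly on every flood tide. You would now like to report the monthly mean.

That mean could be 20–90% too low. The strainer sheds copper, and estuarine thiols and chloride seem to keep it as Cu(I), which probably destroys the diazonium intermediate needed for your pink dye. Clean standards lack those thiols, so calibration looks perfect.

Before reporting, measure fresh site water at several salinities through both your strainer and an all-plastic inlet, allowing normal standing times. Work out 100 × (strainer/plastic − 1). A negative percentage beyond replicate scatter means the record is suspect. Next time, use plastic and change the filter regularly.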